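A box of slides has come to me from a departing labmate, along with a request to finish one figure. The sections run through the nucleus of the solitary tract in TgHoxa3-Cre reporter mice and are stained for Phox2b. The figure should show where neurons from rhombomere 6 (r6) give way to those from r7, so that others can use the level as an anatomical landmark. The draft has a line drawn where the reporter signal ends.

That line marks only the limit of the transgene's lineage. TgHoxa3-Cre leaves caudal r6 unrecombined, so r6 neurons may continue behind it. I need matching sections from MafB-Cre, which labels r6 to its end, with the identical reporter. First I will map both drivers around E11.5, measuring from the r5/r6 border given by Egr2-Cre. Then I will plot the labeled fraction of Phox2b cells at each level. Territory labeled only by MafB-Cre is probably caudal r6, once I exclude late Cre expression, and my line belongs behind it.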